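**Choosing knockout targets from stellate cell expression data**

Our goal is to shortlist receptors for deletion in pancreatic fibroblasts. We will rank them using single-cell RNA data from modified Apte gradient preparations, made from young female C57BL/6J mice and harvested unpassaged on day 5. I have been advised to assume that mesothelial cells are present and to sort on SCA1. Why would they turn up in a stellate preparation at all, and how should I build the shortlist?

**Best answer**

These cultures do contain mesothelium, the layer that covers the pancreas. Its route into them is unsettled: it may band at a density close to that of stellate cells, or a small carry-over may expand in the dish. Measuring on harvest day covers either explanation. Its share can reach about a third, although that estimate comes from limited sequencing and staining points lower.

Discarding EPCAM-positive and CD45-positive cells leaves it behind, because it generally has neither marker. It also shares Fabp4, Pdpn and Pdgfra RNA with fibroblasts. Ranking across everything that passes those filters could have you deleting a mesothelial receptor in the wrong cell type.

1. Plate 5.0 × 10^5 cells per 35 mm dish in DMEM/F12 with 10% FCS and 1% antibiotics, putting an aliquot on chamber slides. Feed on days 2 and 4.
2. At the day 5 harvest, give the slides 15 minutes in 4% paraformaldehyde and 5 minutes in 0.4% Triton X-100.
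3. Incubate with antibodies to GPM6A for mesothelium and SCA1 for fibroblasts overnight at 4°C, then with secondaries for 2 hours at room temperature. Run a mesothelial positive control, and express both counts as shares of all nuclei.
4. In the sequencing data, separate the mesothelial population, marked by Msln and Upk1b, from the fibroblasts, marked by Sca1 (Ly6a) and Dpt. This step matters most for your ranking.
5. To sort cells for follow-up work, ice fresh isolates for 5 minutes and label with anti-SCA1-PE and anti-F4/80-PECy5. Keep cells that are retinoid-positive in the indo-1 violet channel, F4/80-negative and SCA1-positive. This selects against mesothelium, though sorting may activate the cells.

Build your knockout shortlist from receptors expressed in the Sca1/Dpt population, and drop those confined to the Msln/Upk1b population.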